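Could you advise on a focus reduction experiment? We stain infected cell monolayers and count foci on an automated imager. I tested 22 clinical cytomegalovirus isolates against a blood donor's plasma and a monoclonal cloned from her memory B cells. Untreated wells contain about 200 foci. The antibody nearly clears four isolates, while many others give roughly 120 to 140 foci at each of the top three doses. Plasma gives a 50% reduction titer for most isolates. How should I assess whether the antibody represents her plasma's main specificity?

Those counts suggest inhibition that levels off at 30% to 40%. A 50% focus reduction endpoint would label all such isolates resistant and could make you discard a true match. More antibody will not lift a plateau, so measure potency lower on the curve.

1. Convert counts to inhibition with y = 100 × (1 − treated foci/untreated foci). Fit y = T/[1 + (m/c)^h], where c is concentration, m the midpoint and h the slope. Let the plateau T vary.

2. If several plateaus are indeed near or below 50%, use absolute IC20 for all 22 isolates: IC20 = m × [20/(T − 20)]^(1/h). This is the dose that takes 200 foci to 160. Count an isolate as sensitive only if T exceeds 20 and a repeatable, dose-dependent reduction reaches 20% by your top dose.

3. Establish that losing 40 foci means something, because counting noise and uneven monolayers matter at this level. Run replicate wells of an irrelevant antibody on every isolate at matching doses. It should yield no IC20, and weak neutralizers should stay narrow. If scatter crosses the line, set the threshold above it. Never choose the threshold by its agreement with plasma.

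4. Fix a plasma positivity cutoff suited to your assay and compare the two sets of calls. Calculate Spearman's correlation between IC20 and plasma ID50, tying resistant isolates at the weakest rank. A shared specificity predicts overlap and a strongly negative coefficient.

5. Report maximum reduction per isolate and breadth at IC20, IC50 and IC80.

6. Check whether available epitope variants that resist the antibody also lose plasma sensitivity.

Evidence for the 20% threshold is limited and comes from HIV work, so your controls must justify it here. Even with a match, this antibody cannot alone produce plasma's 50% titers on the partly inhibited isolates, and IC20 breadth does not demonstrate protection.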